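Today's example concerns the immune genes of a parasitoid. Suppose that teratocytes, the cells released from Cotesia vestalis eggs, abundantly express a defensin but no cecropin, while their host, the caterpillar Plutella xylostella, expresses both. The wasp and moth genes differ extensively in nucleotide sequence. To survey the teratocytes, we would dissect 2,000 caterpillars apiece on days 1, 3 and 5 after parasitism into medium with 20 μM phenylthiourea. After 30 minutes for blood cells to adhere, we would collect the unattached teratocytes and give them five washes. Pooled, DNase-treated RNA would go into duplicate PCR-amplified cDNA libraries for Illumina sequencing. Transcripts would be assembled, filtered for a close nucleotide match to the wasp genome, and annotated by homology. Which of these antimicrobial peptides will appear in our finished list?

If I imagine this list turning out wrong, the likeliest error is a cecropin credited to the teratocytes. Where would it have entered? Some caterpillar blood cells won't adhere in 30 minutes, and fat body fragments could survive five washes. DNase would leave their RNA untouched, and duplicate libraries would agree because they share the contamination. So I would expect some moth cecropin and defensin among the raw reads.

To reach the finished list, though, those transcripts must closely match the wasp genome at the nucleotide level. The two species' genes differ extensively, so even abundant host transcripts should assemble separately and be discarded. Annotation by homology, which could confuse related peptides, comes only after that filter.

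Working back further, I reach the step that nothing here checks, the reference itself. A parasitoid genome could contain stray host sequence. Yet it would have to include the particular stretch encoding moth cecropin, which is unlikely in an assembly made from wasp material, and a comparison with the moth genome would readily expose it.

Could I lose the real defensin instead? Its transcript is short, but it is abundant, and teratocytes from 2,000 caterpillars per time point should give ample coverage. It will also match its own genome.

I therefore expect the finished list to contain the wasp defensin and no cecropin. Any caterpillar defensin or cecropin carried through the dissection should be removed by the genome filter.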